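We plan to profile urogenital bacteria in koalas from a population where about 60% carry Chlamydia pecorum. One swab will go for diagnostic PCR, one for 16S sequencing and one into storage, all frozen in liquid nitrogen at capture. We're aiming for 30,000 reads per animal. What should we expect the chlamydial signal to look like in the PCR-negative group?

Degradation in the field would be most people's concern, but immediate freezing takes care of it.

Notice instead that each method gets its own sample, from a population where most individuals are positive. Samples differ in what they pick up, so the weaker method can sometimes find what the stronger one missed, and high prevalence makes such misses a larger part of the negatives.

If your PCR catches 90–95% of infections, roughly 7–13% of negative koalas are carriers. Expect mostly no chlamydial reads, but possibly a few animals with some. Erasing those reads would leave carriers in your uninfected group.

In women at similar prevalence, such reads appear mostly to be missed infections, probably because of sampling or low burden. In koalas that is a suspicion to check. Extract the stored swabs of discordant animals separately and run replicate C. pecorum qPCR, with blanks and animals negative by both methods. If the reads are real, discordant animals should amplify much more often. Reclassify those confirmed, and analyse under both sets of labels.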